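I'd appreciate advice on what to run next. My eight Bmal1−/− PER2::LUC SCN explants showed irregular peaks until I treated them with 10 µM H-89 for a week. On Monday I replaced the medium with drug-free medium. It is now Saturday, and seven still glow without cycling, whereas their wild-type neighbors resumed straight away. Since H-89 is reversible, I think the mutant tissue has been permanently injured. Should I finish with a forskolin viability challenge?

Hold the forskolin and wash out again. Following prolonged H-89, most Bmal1−/− explants restart only after a second medium change. Neither reversible inhibition nor wild-type recovery guarantees that one is enough.

Lift all inserts, including controls, into new dishes holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal them and record at 36 °C for a week or more, accepting repeated irregular peaks as recovery. The evidence is limited and the cause unknown, so count recoveries after each change. Only then challenge any explants that remain silent.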